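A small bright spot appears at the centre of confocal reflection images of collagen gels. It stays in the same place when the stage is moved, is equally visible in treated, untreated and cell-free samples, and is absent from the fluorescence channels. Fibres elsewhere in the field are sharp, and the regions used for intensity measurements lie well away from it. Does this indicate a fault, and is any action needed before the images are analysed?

No, this is a normal artefact of confocal reflection imaging, and the analysis can go ahead. A little laser light reflects from lens surfaces inside the microscope and reaches the detector along the optical axis. The spot therefore stays fixed when the stage moves and appears in every sample. It is absent from the fluorescence channels because their emission filters reject the laser wavelength.

As the measurement regions lie well away from it, no correction or repeat imaging is needed. If any step uses the whole field, such as automatic thresholding, normalising to the brightest pixel or Fourier analysis of alignment, exclude the spot with the same mask or off-centre crop in every image.

For future figures, placing the feature of interest slightly off centre, or zooming in and panning the scan area away from the axis, will keep the spot out of the way.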